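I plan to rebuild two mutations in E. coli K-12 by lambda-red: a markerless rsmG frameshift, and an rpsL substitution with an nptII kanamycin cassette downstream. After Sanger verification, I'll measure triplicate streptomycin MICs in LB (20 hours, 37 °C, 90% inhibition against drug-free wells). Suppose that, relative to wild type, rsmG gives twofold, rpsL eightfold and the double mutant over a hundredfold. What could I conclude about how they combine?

Let's start with what independent effects would give. Multiplying twofold by eightfold, we expect sixteenfold for the double mutant. We see over a hundredfold, more than six times that, or upwards of two and a half doubling dilutions. A one-dilution reading error would not close the gap.

Now we ask what else differs between the strains. Both rpsL strains carry nptII, while the wild type and rsmG strain do not. Could it inactivate streptomycin? Its enzyme phosphorylates kanamycin and neomycin, but streptomycin is not a substrate, so we can dismiss that.

The cassette could also alter expression of rpsG and fusA, downstream in the same operon. Would that cancel? We can compare strains with matched markers: adding rsmG to wild type gives twofold, while adding it to the marked rpsL strain gives more than twelvefold. Any constant fold effect of the cassette drops out. To mislead us, it would have to amplify the effect of rsmG specifically, by about sixfold. That is much less likely than an interaction between two changes at the streptomycin binding site, one in S12 and the other removing methylation of 16S rRNA G527. Cassette-only strains, with and without rsmG, would test this remaining possibility.

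We can conclude that the mutations combine synergistically, showing positive epistasis for streptomycin MIC at least about sixfold above the multiplicative expectation. That applies to this rpsL allele under these conditions, and the MICs alone do not establish the molecular mechanism.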